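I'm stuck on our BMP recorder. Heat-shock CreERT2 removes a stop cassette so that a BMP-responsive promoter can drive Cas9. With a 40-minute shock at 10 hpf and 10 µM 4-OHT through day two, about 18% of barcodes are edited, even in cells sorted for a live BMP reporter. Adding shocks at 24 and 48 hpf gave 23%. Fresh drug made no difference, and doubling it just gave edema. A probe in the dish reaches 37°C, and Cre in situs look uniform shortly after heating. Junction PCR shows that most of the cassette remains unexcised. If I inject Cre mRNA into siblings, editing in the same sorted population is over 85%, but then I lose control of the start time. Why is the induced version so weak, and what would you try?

Excision is the bottleneck, and my best bet is that each shock supplies CreERT2 too briefly to recombine many cells, so a few widely spaced shocks add little. Uniform in situs show RNA, not active nuclear protein. Your Cre injection shows that the lox sites and recorder work.

Try many short pulses. Keep your 10 hpf shock and overnight drug. At 24 hpf, place embryos singly in PCR tubes with 100 µl of 10 µM 4-OHT. Run 16 thermocycler cycles of 25 minutes at 37°C and 45 at 28.5°C, lid heating off, refreshing drug after cycle four. Finish with four hours in dishes of drug, then wash.

The gain may vary by line, so compare excision, editing and survival through day six with single-shock and cycled no-drug siblings. Cycling spreads the start over about a day and favors large deletions, so keep short amplicons.

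The other main possibility is that the locus becomes harder to recombine with age. If cycling fails or you need a sharper start, inject 25 to 50 pg of CreERT2 mRNA and add 5 to 10 µM 4-OHT at 10 hpf. Include a no-drug group for leak and one treated from 4 hpf, then measure excision by qPCR at 24 hpf. Alongside, test your heat-shock driver on a proven reporter such as ubi:Switch.

If injection works at 10 hpf, use it, or cross in ubi:CreERT2 for sustained supply and later starts. If only early treatment works, either the locus is closing or the injected supply is fading. Good reporter switching with poor cassette excision under the same induction points to the locus, and then I would try another insertion or a shorter stop cassette. Whichever you adopt, allow several hours between adding drug and recording.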